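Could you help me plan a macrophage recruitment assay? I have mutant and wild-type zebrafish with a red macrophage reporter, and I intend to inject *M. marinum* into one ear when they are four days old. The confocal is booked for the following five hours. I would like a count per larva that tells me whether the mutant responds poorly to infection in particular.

Use your first session to find out where the cells go. In four-day larvae, macrophages collect around the infected otic vesicle, and counting only its interior leaves them out.

Film infected and mock-injected wild types from one to five hours, keeping the neighbouring tissue in your stacks. If many responders sit outside, try adding a separate count from a surrounding band to the interior count. That sum is unvalidated, so fit the band to the excess over mocks, lock it before comparing genotypes, and see whether other widths give the same answer. Each genotype needs its own mocks.

You could instead inject three-day larvae and count inside the vesicle four hours later, which is known to work.

If you find a deficit, check macrophage numbers and migration towards leukotriene B4. Even if both are normal, amputate tail fins in uninfected three-day mutants and wild types, and count arrivals after four hours. If fewer mutant cells reach that wound, report a defect that extends beyond infection.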